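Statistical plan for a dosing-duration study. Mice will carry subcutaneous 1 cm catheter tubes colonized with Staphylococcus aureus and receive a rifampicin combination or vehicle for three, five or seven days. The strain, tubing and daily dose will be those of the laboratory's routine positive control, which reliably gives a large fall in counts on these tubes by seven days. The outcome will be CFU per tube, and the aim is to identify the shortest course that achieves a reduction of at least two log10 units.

Most investigators would implant the tubes whole and compare treated counts with vehicle counts, and this study will do so. That design needs a second look when an antibiotic is about to be judged ineffective, because whole tubes may make an active drug appear to fail. A pilot would then set them beside pieces split lengthwise and implanted lumen down. Here the combination already clearly works on whole tubes with this strain and dose, so no such pilot is needed.

Treatment will start once untreated counts have plateaued. Every duration will have its own vehicle group, harvested on the same day as the treated group. Counts will be converted to log10 CFU and averaged within each mouse, making the mouse the unit of analysis. The effect at each duration will be the vehicle group mean minus the treated group mean, presented with a 95% confidence interval.

We will select the shortest course whose estimated reduction on whole tubes reaches two log10 units.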